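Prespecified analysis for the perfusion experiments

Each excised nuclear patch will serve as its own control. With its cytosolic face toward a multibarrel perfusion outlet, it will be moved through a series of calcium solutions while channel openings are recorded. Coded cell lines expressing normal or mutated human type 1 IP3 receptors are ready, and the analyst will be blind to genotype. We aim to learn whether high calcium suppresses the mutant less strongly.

Genotypes will be compared primarily in Mg-free perfusate containing 1 µM IP3 and 100 µM ATP, near ATP's half-maximal concentration. The endpoint is open probability where wild-type activity declines, sampled at measured free Ca2+ of 10, 30, 100 and 300 µM, or beyond if required. Patches will also receive 5 mM ATP, analyzed separately, because saturating free ATP can make an inhibition-defective mutant close normally. Extra IP3 steps would not expose such a defect. This behavior is known for just one site, so we will test whether our genotype difference depends on ATP.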